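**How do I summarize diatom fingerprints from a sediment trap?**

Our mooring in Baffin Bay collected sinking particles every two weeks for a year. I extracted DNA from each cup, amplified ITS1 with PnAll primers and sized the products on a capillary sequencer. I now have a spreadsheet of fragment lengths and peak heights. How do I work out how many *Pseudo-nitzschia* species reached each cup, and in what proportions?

**Best answer:** Establish which peaks are *Pseudo-nitzschia* before counting anything. PnAll primers also perfectly match *Fragilariopsis oceanica*, a common Arctic diatom whose 190 bp product passes a size filter. Including it turns one true species into two. If it supplies half the signal, it also halves every true proportion, so its seasonal changes could look like changes in your genus.

1. Measure your instrument's size offset using sequenced products. Correct the lengths and bin at 1 bp resolution.
2. Identify the targets: *P. pungens* at 142 bp, *P. obtusa* at 147, *P. seriata* at 150 and 151, *P. delicatissima* at 168, *P. arctica* at 178 and *P. granii* at 180. The last two run 1 bp longer than their sequences predict, and *P. australis* also gives 150 bp. These assignments come from Alaskan waters, so verify them for Baffin Bay.
3. Label 190 bp as *F. oceanica*. Leave all remaining peaks unassigned, even to genus, because other cold-water genera may amplify.
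4. Count confirmed species for richness, counting *P. seriata* once. Add unassigned peaks for an upper estimate.
5. Calculate each proportion as that target's signal divided by the summed signal of confirmed targets in the cup. A cup without targets has zero richness and undefined proportions.
6. Report *F. oceanica* and unassigned peaks separately as fractions of total signal.
7. Recalculate with unassigned peaks in the denominator, and sequence any that alter your conclusions. Sequence common peaks at the start and periodically afterward. Screen any regional diatom sequences for primer matches and product lengths.

The proportions describe amplified ITS1 copies. This denominator has not been validated against cell counts, so compare with microscopy before making claims about cells. When comparing with earlier work, match its conventions, which may include peak heights, a 3% cutoff and *F. oceanica* in the denominator. Those choices have not been tested against alternatives.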